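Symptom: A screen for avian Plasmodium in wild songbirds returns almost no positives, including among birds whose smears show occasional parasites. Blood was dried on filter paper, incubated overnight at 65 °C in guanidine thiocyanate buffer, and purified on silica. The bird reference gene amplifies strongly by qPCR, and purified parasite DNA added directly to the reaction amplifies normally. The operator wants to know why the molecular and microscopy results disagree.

Suspect the long incubation first. It can make sparse P. falciparum DNA undetectable while improving host DNA recovery, so strong bird signal does not validate these negatives. The effect is not established for avian parasites, so test it. Split at least three weakly positive spots, lyse matching portions for one hour or overnight, and purify each immediately. Compare parasite Ct values in duplicate reactions, ignoring any host gain. If the hour restores detection, extract the other samples again that way, carrying a weak positive spot and a blank through every batch.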